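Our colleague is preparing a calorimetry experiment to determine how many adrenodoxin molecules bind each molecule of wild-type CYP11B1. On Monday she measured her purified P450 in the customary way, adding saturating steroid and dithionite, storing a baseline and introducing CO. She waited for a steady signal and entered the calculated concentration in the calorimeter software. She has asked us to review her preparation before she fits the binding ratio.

Repeat the concentration measurement with 5 mM Cymal-5 replacing the steroid, and judge conversion from absolute spectra. Steroid-saturated CYP11B1 is only partially reduced by dithionite. The ferric remainder binds no CO and vanishes into the stored baseline, however steady the signal looks. Undercounting the P450 inflates the fitted number of adrenodoxins per enzyme. No typical shortfall is established, so Monday's value cannot be rescued with a correction factor.

Set up two samples near 1 µM at room temperature, using 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Scan in 1 cm cells against a matched protein-free blank whenever anything is added. The initial maximum should lie near 417.5 nm, whereas 392 nm points to a bound substrate-like compound.

To one sample, add the Cymal-5 and a few grains of fresh dithionite. Record that spectrum, gently introduce CO, and follow the 448 nm peak to its maximum. Look for leftover ferric enzyme at 392 nm and inactive P420 at 420 nm. If neither appears, subtract the pre-CO scan. The micromolar stock concentration equals (ΔA450 − ΔA490) × dilution / 0.091.

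Leave the other sample unreduced, and add 400 µM 11-deoxycorticosterone from concentrated DMSO stock. Verify a full shift to around 392 nm that further steroid does not increase. A lingering low-spin shoulder calls for a check for competing ligands such as imidazole. Here the concentration equals A393 × dilution / 0.096.

Compare the answers before fitting. Incomplete reduction or accumulating P420 makes the CO figure a lower bound, in which case she should enter the ferric figure. It depends on pure protein, a clean spin shift and a general P450 coefficient, and it may include inactive heme.

Cymal-5 may bind as a substrate does, so keep it out of the calorimeter and any activity assays. Its benefit has barely been explored in mutants, which would each need the same spectral checks.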